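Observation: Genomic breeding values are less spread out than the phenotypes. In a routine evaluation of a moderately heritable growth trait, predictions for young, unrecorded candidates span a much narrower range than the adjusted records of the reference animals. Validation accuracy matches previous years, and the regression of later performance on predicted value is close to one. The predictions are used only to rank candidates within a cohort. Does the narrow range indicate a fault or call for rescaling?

No, the narrow range is expected and needs no rescaling. Phenotypes include environmental variation, while predictions cover only the genetic part and are shrunk towards the mean according to the information available. Their standard deviation should be roughly accuracy times the genetic standard deviation. For example, a heritability of 0.3 and an accuracy of 0.6 give about a third of the phenotypic spread.

The regression near one shows that the scale is already right. Stretching the predictions would leave the ranking unchanged and overstate the expected gain.

Carry on ranking as usual, and revisit only if accuracy falls or the slope moves clearly away from one over successive cohorts. If the small numbers trouble anyone reading the reports, show percentiles within the cohort alongside them.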